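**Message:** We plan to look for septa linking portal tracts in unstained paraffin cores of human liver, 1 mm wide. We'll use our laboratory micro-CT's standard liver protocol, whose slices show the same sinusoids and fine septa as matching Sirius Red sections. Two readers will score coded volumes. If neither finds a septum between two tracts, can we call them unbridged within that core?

**Reply:** An absence is hard to interpret when a specimen and its surroundings are close in density, because real boundaries may be too faint to register. This is probably what hampers liver in wax on some scanners, and it could make bridged tracts look separate. Results differ among laboratories, so each should check its own, using narrow cores, long scans, drift correction and phase retrieval. Freeze-drying before scanning and histology is the fallback, though it can leave just 30% of the volume.

Your agreement with matching sections is exactly that check, on the relevant organ, instrument and structure. Contrast is adequate for your purpose. Keep the paraffin protocol, and report those tracts as unbridged within the volume scanned.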